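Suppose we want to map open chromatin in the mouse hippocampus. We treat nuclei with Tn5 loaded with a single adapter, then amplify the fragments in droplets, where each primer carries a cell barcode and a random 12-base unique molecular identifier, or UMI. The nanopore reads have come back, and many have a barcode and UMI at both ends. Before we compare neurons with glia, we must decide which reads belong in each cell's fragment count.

The usual reasoning says that the ends are primed independently, so their UMIs should agree once in 4^12 reads, and any excess should be filtered out. That filter could cost you half your usable data.

With one adapter, each strand has complementary ends. They probably pair in a brief hairpin, letting an untagged 3′ end copy the strand's own barcode and UMI. So expect most doubly tagged reads to match, roughly four in five. The mechanism is inferred from read structure, and that proportion rests on one platform, so measure yours.

Reverse-complement one tag, reconcile the cell barcodes, and set aside pairs that cannot be reconciled. Plot the edit distance between the UMIs, then repeat with UMIs shuffled within each cell. Choose a cutoff that includes the peak at zero and its error shoulder but admits few shuffled pairs. Within that cutoff, you have two readings of one UMI, and they can correct each other. Keep the unmatched and singly tagged reads too, and deduplicate by cell barcode and insertion coordinates.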